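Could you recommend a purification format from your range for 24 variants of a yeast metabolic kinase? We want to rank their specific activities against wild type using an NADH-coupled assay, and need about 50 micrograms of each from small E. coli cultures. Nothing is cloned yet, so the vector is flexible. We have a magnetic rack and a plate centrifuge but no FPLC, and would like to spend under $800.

I'd use nickel magnetic agarose beads, which suit your rack and elute in small volumes. I don't have a product range of my own, but Thermo Fisher, NEB and Qiagen sell suitable beads, and purification should fit within $800, excluding cloning.

Clone into a His-tagged pET vector and grow 10 mL autoinduction cultures, including three wild-type preps and an empty-vector control to reveal background ATPase activity. Lyse chemically, use enough beads for about 200 micrograms, wash with 20 mM imidazole and elute in 100 µL at 250 mM.

Desalt in a spin plate, then check concentration and gel purity, since errors there distort the ranking. Nickel spin plates are a good alternative if your rack holds only a few tubes, while Strep-Tactin beads with a Strep tag are better if background proves high. If solubility forces you to use MBP or GST, include a TEV site and recheck key variants and wild type after cleavage, since a large tag may affect them unequally.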